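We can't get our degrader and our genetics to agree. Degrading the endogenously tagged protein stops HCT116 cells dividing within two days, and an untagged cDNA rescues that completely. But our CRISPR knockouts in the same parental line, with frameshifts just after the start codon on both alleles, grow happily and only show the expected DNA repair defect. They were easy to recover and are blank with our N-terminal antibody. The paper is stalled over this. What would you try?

I would first test whether your knockouts still make a shortened protein. Frameshifts just after the start codon often allow translation from a downstream methionine, and your N-terminal antibody would miss the product. It could lack the repair function while still supporting division, which would explain why the clones were easy to recover. The cDNA rescue makes the degrader result the stronger evidence.

I'd run the first two experiments together:

- Blot knockout and parental cells with a C-terminal antibody, using degrader-treated tagged cells to identify specific bands. A small amount of protein may be enough for growth, so follow a blank result with immunoprecipitation or targeted mass spectrometry.

- Target the knockout clones again with two or three guides in a conserved downstream domain, alongside parental cells and a control guide cutting a neutral locus. Follow growth and indels at about days 3, 7 and 14. If cells arrest or the new frameshifts drop out, the clones still depend on the gene. Work in pools, because cloning selects for escapers.

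- If either is positive, look for downstream in-frame start codons and check for exon skipping by RT-PCR. Then express the predicted short form in the degron line at near-endogenous levels. Rescue of division but not repair would reconcile your results.

If the clones tolerate downstream disruption while parental cells do not, they have probably adapted, perhaps through a paralogue. Compare their expression profiles and knock down the best candidates in both.

If both tolerate it, consider whether degradation also removes an essential binding partner, which excess untagged protein could protect. Proteomics a few hours after dosing should reveal that. The fallback is to delete the whole coding region in cells carrying an inducible cDNA, then switch it off.

Should the short form be confirmed, keep those clones in the paper as separation-of-function or hypomorphic alleles, depending on whether extra short protein restores repair.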